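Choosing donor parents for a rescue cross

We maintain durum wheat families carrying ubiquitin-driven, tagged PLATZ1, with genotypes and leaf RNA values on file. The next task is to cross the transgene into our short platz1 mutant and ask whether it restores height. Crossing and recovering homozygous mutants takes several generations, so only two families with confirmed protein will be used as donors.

Most people would start by blotting leaf punches, which spares the parents. That can eliminate useful donors, because expanded leaves appear to destroy PLATZ1 through the proteasome despite abundant RNA.

1. Sow additional carriers from each family, so that some can be sacrificed while others flower.
2. Dissect apices with their underlying nodes at about four leaves, or take stems as elongation starts. The native gene is most active there, and the protein can accumulate.
3. Check a few samples beside leaves, wild-type tissues and a positive control, since evidence for this distribution is still slim.
4. Pick donors from stage-matched blots of the tissue that works, so that families are compared fairly.
5. Before dropping a transcript-positive family, culture its leaf protoplasts with 50 µM MG132 or DMSO and harvest after zero, two and four hours. A band requiring MG132 suggests synthesis followed by degradation. The cells must be alive to build up new protein.
6. Include an untagged construct in the rescue, because incomplete recovery of height may reflect interference from the tag.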